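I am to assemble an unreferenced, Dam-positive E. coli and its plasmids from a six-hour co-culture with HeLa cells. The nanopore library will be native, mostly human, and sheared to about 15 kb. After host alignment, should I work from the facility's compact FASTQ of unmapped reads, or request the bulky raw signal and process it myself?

That FASTQ is defined only by what it failed to match. Such a broad category collects strangers, and they all get credited to the target. I remember the antibody for DNA:RNA hybrids that also binds double-stranded RNA, so that only signal removed by a hybrid-specific enzyme counts. My strangers would be human repeats, exaggerating coverage, knotting the graph and posing as plasmids.

So I need the raw signal, because unmapped doesn't mean bacterial. Dam 6-methyladenine supplies the missing specificity without a bacterial reference, and FASTQ conversion usually drops those calls. I'll basecall for it, keep the MM and ML tags, and try requiring at least three confident Dam sites per non-host read, half or more methylated. Only those reads go into my depth estimate and assembly.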